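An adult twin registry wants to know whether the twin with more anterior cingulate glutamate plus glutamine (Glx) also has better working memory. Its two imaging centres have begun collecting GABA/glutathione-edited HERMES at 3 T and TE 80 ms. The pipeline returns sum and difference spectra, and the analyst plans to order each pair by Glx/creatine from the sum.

At TE 80 ms, coupling and relaxation have weakened Glx. HERMES records four subspectra, with GABA editing on in A and B:

SUM = A + B + C + D

DIFF = A + B − C − D

Both use every transient, so their thermal noise is equal. SUM, however, retains overlapping signals, which plausibly explains why its Glx can follow linewidth, although this is untested.

Write each estimate as y = a·g + b·w + e, for true Glx g, linewidth w and error e. With independent terms, the coefficient of variation is

CV = √[a²Var(g) + b²Var(w) + Var(e)]/mean(y).

Linewidth dependence and a lower mean both raise it. Expect roughly 20–25% for SUM, 10–17% for DIFF and 7% for short-TE PRESS. Multiplying y by a constant changes neither CV nor order, so misranked twins stay misranked.

Therefore, add same-voxel short-TE PRESS as primary, since neither HERMES estimate reliably reproduces its ranking. Treat existing scans as exploratory, prespecifying DIFF and adjusting for linewidth and scanner. Laboratories' findings differ, so check CVs and linewidth correlations at each centre.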